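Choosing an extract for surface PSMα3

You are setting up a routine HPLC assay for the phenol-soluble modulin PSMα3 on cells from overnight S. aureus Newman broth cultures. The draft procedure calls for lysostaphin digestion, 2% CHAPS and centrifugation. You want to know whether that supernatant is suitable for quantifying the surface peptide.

Replace the digestion with a wash of intact cells. The cleared digest contains less PSMα3 than a wash, so it cannot serve as a total either. The cause remains uncertain, but the better recovery from washing is established.

Harvest 5 ml at 2,300g for 20 minutes. Suspend the pellet in 300 µl of either 6 M guanidine hydrochloride or 2% CHAPS. After 10 minutes of vortexing, clear at 20,400g for 5 minutes. Assay the supernatant against standards by reversed-phase HPLC and record it as extractable surface PSMα3.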